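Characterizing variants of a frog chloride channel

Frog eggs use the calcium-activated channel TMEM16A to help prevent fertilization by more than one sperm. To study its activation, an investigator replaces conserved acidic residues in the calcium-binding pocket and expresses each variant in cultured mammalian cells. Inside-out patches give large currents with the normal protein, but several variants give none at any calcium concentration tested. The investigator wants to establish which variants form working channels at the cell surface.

The substitutions lie in the very pocket through which the test stimulus acts. Even 10 mM calcium may therefore leave a working channel shut, and strontium, which shares calcium's preference for oxygen ligands, tends to fail with it.

A positive control should use the activator that the mutations affect least, however weak it is on wildtype. In mouse TMEM16A, cadmium is about a thousandfold less potent than calcium, yet millimolar cadmium opens single mutants that calcium and strontium cannot. It needs no introduced cysteine.

This may not carry over to the frog protein, so first screen chemically different ions on wildtype and the worst variants, including cadmium from 10 µM to 10 mM. If cadmium holds up best, finish each calcium series at +60 mV with 10 mM CdCl₂ in chelator-free 140 mM NaCl and 10 mM HEPES, pH 7.2. Confirm that the current washes out and that untransfected patches lack it.

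A response to cadmium alone indicates surface channels that can open but have impaired calcium activation. Silence with both ions settles nothing.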